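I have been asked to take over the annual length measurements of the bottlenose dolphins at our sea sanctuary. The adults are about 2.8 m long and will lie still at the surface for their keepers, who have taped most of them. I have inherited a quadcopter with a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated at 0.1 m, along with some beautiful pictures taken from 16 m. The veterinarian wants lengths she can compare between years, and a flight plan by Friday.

Any percentage error in height becomes the same percentage error in length, because length equals pixel count × pixel pitch × height / focal length. With tilt and faulty returns from water, I should allow for an effective height error of 0.3–0.4 m despite the rating. That is about 2% at 16 m and under 1% at 45 m. For straight animals photographed low, it outweighs both pixels and posture, so those beautiful pictures are a poor guide.

I will start at 45 m, expecting two to three times better precision and similar mean accuracy. That expectation rests on few animals, with height error only inferred as the cause, so I need my own check.

First, I will calibrate the lens and photograph the taped dolphins at 16, 30, 40 and 50 m. Repeats must be separate hovers, since neighbouring frames share much of their height error. Our laser is fixed to the airframe, so I will correct for tilt as well as smoothing spurious readings.

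Next, I will calculate the mean and standard deviation of relative error at each height. Marking the same images repeatedly will give me the marking error, k, in pixels.

Then I will fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate effective height error s and height-independent variation c. CV is relative standard deviation, and height H, recording-mode pixel pitch p, focal length f and animal length L are in metres.

I will fly near H = √(Lfs/(kp)), staying within permitted and tested heights. With 4.5 µm pixels, k = 2 and s = 0.35 m, that would be 52 m, so I would use 50 m. The rating would have sent me to 28 m.

Finally, I will check bias, spread and landmark visibility on fresh flights before giving the veterinarian any lengths.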